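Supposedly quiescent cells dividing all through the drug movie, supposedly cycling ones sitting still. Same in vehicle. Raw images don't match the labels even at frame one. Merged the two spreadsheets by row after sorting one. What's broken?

The merge is almost certainly the problem. Sorting one sheet changed its row order, so joining by row gave cells other cells' labels.

1. Go back to the original exports. If you sorted only one column, that sheet is scrambled internally too, so export it again.
2. Join on well, field and track ID together, adding frame if both sheets have one row per time point. Track IDs often restart in each field.
3. Check for duplicate or unmatched keys, then compare about ten cells with the raw images at frame one.

If the sheets share no ID, match on field and XY position in the same frame. If labels still disagree, check whether the classification is inverted. The movies should be fine, but redo any analysis based on that merge.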